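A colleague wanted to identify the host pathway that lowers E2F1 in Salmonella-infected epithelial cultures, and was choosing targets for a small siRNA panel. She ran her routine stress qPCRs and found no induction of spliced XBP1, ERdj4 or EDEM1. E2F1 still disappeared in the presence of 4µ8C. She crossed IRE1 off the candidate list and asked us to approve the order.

IRE1 belongs back on the list, because the panel could otherwise omit the responsible protein. All four observations concern its RNase branch. Both target genes require spliced XBP1, whose production needs RTCB, a ligase that can decline during infection. Meanwhile, 4µ8C leaves kinase signalling to JNK intact.

Before excluding anything, she should prepare lysates with phosphatase inhibitors at roughly 1, 4, 8 and 20–24 hours. The essential measurement is phospho-IRE1 (Ser724) over total IRE1, divided by that ratio in mock cells from the same hour. An increase beyond replicate variation, in a band that knockdown removes, indicates activation whatever XBP1 does. RTCB, splicing and phospho/total JNK should be recorded separately.

She should then follow JNK and E2F1 under independent IRE1 siRNAs, KIRA6 at 0.5 µM and 4µ8C at 25 µM. Protection by knockdown and KIRA6, without protection by 4µ8C, would implicate kinase signalling. KIRA6 alone would not, as it also suppresses the RNase and hits other targets. Laboratories disagree on this pattern, so her own cultures must settle it.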